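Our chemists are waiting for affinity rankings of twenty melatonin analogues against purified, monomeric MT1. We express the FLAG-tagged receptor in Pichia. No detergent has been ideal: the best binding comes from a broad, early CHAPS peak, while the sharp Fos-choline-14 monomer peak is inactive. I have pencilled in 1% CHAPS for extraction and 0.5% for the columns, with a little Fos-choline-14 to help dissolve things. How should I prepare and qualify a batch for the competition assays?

Change those proportions before you commit any membranes. With CHAPS in large excess, you are likely to purify oligomers. They bind ligand, so you could obtain convincing competition curves on the wrong material. CHAPS is needed only as an additive, at about a fifth of its critical micelle concentration. Fos-choline-14 forms the micelles and should match or exceed CHAPS by weight until purification is finished.

1. Prepare 50 mM HEPES, pH 7.4, with 500 mM NaCl and 1 µM D600 for the whole purification. Include one part cholesteryl hemisuccinate per ten parts detergent by weight.
2. Suspend membranes at 2 mg/mL protein with 1 mM PMSF, **0.25% Fos-choline-14 and only 0.1% CHAPS** (w/v). Allow five minutes at room temperature, then clarify for 45 minutes at 100,000 × g.
3. Keep **both detergents at 0.1%** through the anti-FLAG and size-exclusion columns, and collect only monomers. Budget for 150–200 µg per 100 mg of membrane protein.
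4. Should tuning be necessary, vary CHAPS alone and accept the least that sustains monomer binding.
5. Measure particle dimensions in negative stain. A uniform appearance alone does not exclude oligomers.
6. For saturation assays, dilute into 0.1% CHAPS and 0.01% cholesteryl hemisuccinate. After incubation, precipitate with gamma globulin and PEG, then filter. Bmax should be near 1,700 pmol/mg. Multiplying by mass in kDa and dividing by a million gives an apparent active fraction of around a tenth, so dose your assays by binding sites.
7. Check reference ligands against mammalian membrane affinities, as yeast membrane affinities can be ten- to a hundredfold weaker. To confirm signaling competence, test G protein activation in nanodiscs against empty discs.
8. Run the analogues at equilibrium with little radioligand depletion. Calculate Ki = IC50 / (1 + [radioligand]/Kd), using this batch's Kd.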